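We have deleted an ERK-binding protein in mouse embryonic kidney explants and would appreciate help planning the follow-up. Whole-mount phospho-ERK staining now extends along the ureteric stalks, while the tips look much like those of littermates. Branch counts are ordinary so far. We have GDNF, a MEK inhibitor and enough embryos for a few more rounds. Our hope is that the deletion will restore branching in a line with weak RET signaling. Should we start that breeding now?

Challenge the explants in both directions before you breed. Give mutants and littermates vehicle, a MEK inhibitor dose that partly reduces branching, or enough GDNF to enlarge the tips. Deleting a brake should soften the inhibitor's effect and exaggerate the GDNF response. If it worsens the first and blunts the second, the protein promotes those outputs, and rescue is unlikely.

Alongside this, stain distinguishably labeled genotypes together, fix exposure on controls, and measure tips and stalks separately. Check a downstream target such as Etv4 in the tips.

RET drives branching at the tips, so brighter stalks may say little about it. In C. elegans, Ras-driven small oocytes are attributed to ERK activation in early pachytene. Removing rskn-1 raises phospho-ERK elsewhere, in the gonad loop, yet counteracts activated Ras and worsens partial ERK loss. That precedent is narrow and cannot predict your protein's behavior. Nor can annotation: whether losing the proposed worm ERK phosphatase LIP-1 raises or lowers germline signaling remains contested. Let tip signaling and branching decide.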